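A purification handle of about 20 kDa on the A2A receptor's tail leaves antagonist binding intact, but makes the receptor much less responsive to agonist. It probably stands in the way of the G protein that relays the signal.

A dimerising tag has the opposite effect on inactive Parkin, an enzyme that normally needs its activity to build up on damaged mitochondria. Accumulation returns, probably because paired molecules hold on better. Each tag alters function, and can thereby create or disguise a defect.

Exercise.

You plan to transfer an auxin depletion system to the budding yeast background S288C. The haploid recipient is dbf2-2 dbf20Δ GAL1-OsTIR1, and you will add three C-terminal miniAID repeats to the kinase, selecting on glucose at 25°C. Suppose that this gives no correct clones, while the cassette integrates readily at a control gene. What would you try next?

Solution.

The failing construct puts two alterations into one essential protein, and a burden that a healthy molecule could bear may overwhelm a mutant. The degron probably acts like the receptor's handle, with Parkin's case reminding us to judge tag and mutation together. With no Dbf20 in reserve, correct clones may be dying, and repeating the transformation would gain nothing.

A shorter tag is a poor bet. In the W303 background, both one and three repeats kill dbf2-2 dbf20Δ cells without auxin or galactose. What works there is introducing the dominant downstream bypass CDC14-TAB6-1 first. The three-repeat strain then survives, and induced degradation still stops it proliferating.

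For S288C this needs confirming. Tag a dbf2-2 dbf20Δ homozygous diploid heterozygous for the bypass, and dissect tetrads at 25°C. If the explanation holds, tagged spores should grow only when they inherit CDC14-TAB6-1. Then check that those carrying GAL1-OsTIR1 fail on galactose plus auxin.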